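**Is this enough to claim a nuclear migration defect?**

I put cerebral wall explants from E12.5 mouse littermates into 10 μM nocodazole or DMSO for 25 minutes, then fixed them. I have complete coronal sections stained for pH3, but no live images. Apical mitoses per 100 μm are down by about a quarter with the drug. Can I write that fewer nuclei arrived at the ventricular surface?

**Best answer:** You can't yet. Nocodazole can flatten the wall and stretch its apical edge around 1.2–1.3-fold, which would cost you about 20% of your density with no mitoses missing. Not every lab sees this, so test it in your sections. Trace the curved edge between matching anatomical landmarks in both sets of littermates. Calculate s = treated length / control length, then multiply your treated densities by s, propagating its error. Most of your drop may disappear. Any remainder is compatible with a migration defect, though measuring failed arrivals requires live imaging.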